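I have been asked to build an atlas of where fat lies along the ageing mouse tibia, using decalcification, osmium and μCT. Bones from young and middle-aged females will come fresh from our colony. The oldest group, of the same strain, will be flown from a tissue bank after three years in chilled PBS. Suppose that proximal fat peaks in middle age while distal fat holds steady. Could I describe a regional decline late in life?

One group will have had far more opportunity than the others to lose the material I am mapping. A local leak leaves a local deficit, and when leaks are concentrated in one group, that deficit passes for a feature of the group.

The banked tibiae are the ones at risk. Long storage and flying are associated with rupture of the proximal cortex, though neither has been shown to cause it. Marrow escapes, proximal and total fat drop, and distal fat stays much the same. That is exactly my supposed ageing pattern, and it could be covering a continued rise.

Steady distal values would thus be no evidence that the old bones are sound. I need to code the scans and search the cross-sections for split walls with missing marrow before segmenting. Then I will tabulate ruptures by age and source, and compare ruptured with intact bones in each region within the oldest group. Only intact bones go into the proximal and total curves. If no old bone is intact, those points are lower bounds, and I can't claim a decline.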